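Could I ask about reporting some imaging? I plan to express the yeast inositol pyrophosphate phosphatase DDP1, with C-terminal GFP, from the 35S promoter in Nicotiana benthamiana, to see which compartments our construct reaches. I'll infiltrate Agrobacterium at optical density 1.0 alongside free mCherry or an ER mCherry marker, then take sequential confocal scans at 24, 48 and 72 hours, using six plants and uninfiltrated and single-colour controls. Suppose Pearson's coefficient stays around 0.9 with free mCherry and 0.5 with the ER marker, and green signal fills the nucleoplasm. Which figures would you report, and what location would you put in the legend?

Pearson's coefficient distinguishes compartments best when they are spread out enough to be resolved, as in flat cultured cells. In leaf epidermis, the vacuole presses cytosol and ER into a thin rim, so unrelated markers correlate simply by sharing that space. This readily explains 0.5 with the ER marker. It would undermine the reading if both markers scored similarly, but 0.9 against 0.5 is a clear separation. The filled nucleoplasm provides independent support, since an ER protein would outline the nucleus.

A C-terminal GFP could mask a terminal targeting signal. However, DDP1 is a small soluble enzyme with no expected dependence on such a signal, and the question is where this construct goes. Masking would therefore not change the answer.

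Cleaved GFP would also resemble free mCherry, but it would have to supply most of the fluorescence to conceal a different main location. Nothing here suggests that, and the intact fusion, at roughly 49 kDa, can plausibly enter nuclei by diffusion. An anti-GFP blot would confirm its integrity.

Both coefficients should be reported, about 0.9 with free mCherry and 0.5 with the ER marker, as means with their spread across the six plants at each time point, alongside single-channel and merged images that include a nucleus. The legend can read: "DDP1-GFP localises to the cytosol and nucleus of N. benthamiana epidermal cells at 24, 48 and 72 hours after infiltration." The 0.5 should not be presented as partial ER residence, nor the nuclear signal as active targeting.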